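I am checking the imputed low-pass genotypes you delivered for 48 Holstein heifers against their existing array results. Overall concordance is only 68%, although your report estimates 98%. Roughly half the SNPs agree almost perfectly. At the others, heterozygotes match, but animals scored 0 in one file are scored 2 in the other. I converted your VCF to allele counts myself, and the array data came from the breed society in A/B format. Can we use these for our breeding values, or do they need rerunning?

You almost certainly do not need a rerun. Matching heterozygotes with swapped homozygotes means the files count opposite alleles at those SNPs. VCF counts normally refer to ALT, which is the array's B allele only about half the time.

1. Get the chip manifest from the society and translate A/B to forward-strand alleles on the VCF's assembly.
2. Wherever the counted alleles differ, replace your count with 2 minus that count. Use the manifest to decide, since flipping by agreement biases your check.
3. Drop unresolved SNPs, particularly ambiguous A/T and C/G ones.
4. Recalculate concordance, which should approach 98%. Send us any heifers still below about 95% for identity and coverage checks.

You can then calculate breeding values, provided the coding also matches your reference population or SNP effects.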